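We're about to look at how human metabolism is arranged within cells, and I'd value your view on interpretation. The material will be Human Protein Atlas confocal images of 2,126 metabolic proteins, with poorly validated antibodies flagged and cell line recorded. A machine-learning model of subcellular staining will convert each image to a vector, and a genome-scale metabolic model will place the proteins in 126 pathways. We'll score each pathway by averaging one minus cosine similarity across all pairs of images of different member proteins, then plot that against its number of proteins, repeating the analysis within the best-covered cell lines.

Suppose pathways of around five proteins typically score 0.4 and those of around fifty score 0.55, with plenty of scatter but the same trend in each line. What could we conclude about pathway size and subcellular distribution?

The first thing to check is whether your score grows automatically with membership. Five proteins give 10 protein pairs and fifty give 1,225, but you are averaging, so randomly drawn sets have the same expected score at either size. Including self-comparisons would lower the small sets by roughly 20% and the large ones by 2%, enough to explain much of your gap, but using only different proteins removes that bias. Size mainly affects precision: small pathways should scatter roughly three times as much or more, without shifting their mean by 0.15.

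Cell line and antibody quality could also inflate distances. However, the trend persists within lines, and poor antibodies would have to be concentrated in large pathways. If they added roughly 0.3 to each affected pair, you would need about 50 percentage points more affected pairs there, which is unlikely and easy to check using your flags.

You can reasonably conclude that larger annotated pathways have more varied subcellular staining patterns, while smaller ones tend to be more alike. This probably reflects large pathways spanning more compartments, which the location annotations can confirm. The scatter makes size a loose predictor, and the score describes differences in pattern, so it does not measure physical distance between enzymes or show that size causes dispersal.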